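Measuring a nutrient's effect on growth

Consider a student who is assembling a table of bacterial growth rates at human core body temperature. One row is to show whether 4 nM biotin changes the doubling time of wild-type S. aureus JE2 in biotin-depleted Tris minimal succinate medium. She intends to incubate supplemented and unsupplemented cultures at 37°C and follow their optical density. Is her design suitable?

It is. An assay at 37°C misleads when it is used to rule out any benefit, because in this medium biotin trims JE2's doubling time by about a third at 30°C without detectably changing it at 37°C. Her table, however, concerns core body temperature, and a gain in cooler cultures would not belong in it.

Since results are mixed across laboratories, she should measure the response herself without presuming it absent. She should split one washed, dilute inoculum into triplicates with and without biotin, grow them at 37°C and enter those doubling times.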